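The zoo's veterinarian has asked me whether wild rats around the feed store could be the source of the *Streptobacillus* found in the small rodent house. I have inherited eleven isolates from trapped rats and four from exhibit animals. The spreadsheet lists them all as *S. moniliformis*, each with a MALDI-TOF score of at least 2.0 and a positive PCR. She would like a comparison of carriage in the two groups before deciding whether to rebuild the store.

The comparison assumes that all fifteen isolates are one species, and I do not know that yet. A sister species with roughly 90% genome identity can pass both tests because it shares peaks and primer sites. That can happen even on a system that firmly rejects more distant streptobacilli. If the groups carry different species, the spreadsheet suggests a link that does not exist.

My first and most important job is to see which species the library holds. If close relatives are missing, I will change every entry to "*Streptobacillus* sp." and keep the old name as presumptive. The host cannot decide it, since rats carry divergent lineages too.

Next I will obtain nearly complete 16S sequences, including the first 300 bases, where most differences lie. Against the type strain, I expect true members to be almost identical, at about 99.8% or more. A 98% cutoff would let sisters in.

Then I will align and join *groEL*, *recA* and *gyrB* and build a maximum-likelihood tree with bootstrapping, including type strains and several verified isolates. An isolate must fall inside a species cluster to take its name. For neighbouring branches or other doubts, I will calculate average nucleotide identity to the type strain both ways and apply the 95–96% boundary. Anything unmatched stays "sp.". Biochemistry and G+C content cannot break a tie.

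Afterwards I will add the confirmed spectra to our library and examine scores and a dendrogram to see whether the closest relative stands apart. I need that local check because the evidence for false matches is narrow and other labs' findings vary. Our labels could all be correct.

Only then will I tabulate carriage by lineage. Different species in the two groups would argue against the sampled rats as the source. A shared species would leave the idea open, though showing transmission would take strain-level work.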